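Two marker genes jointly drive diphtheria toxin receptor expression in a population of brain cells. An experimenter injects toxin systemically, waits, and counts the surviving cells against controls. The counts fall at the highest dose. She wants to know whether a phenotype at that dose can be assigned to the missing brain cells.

For any population, count = baseline − killed + replaced. Killing requires receptor and enough local toxin, so each expressing population has its own effective dose. Reaching the brain's dose therefore hits every more sensitive population. With Tmem119 and Cx3cr1 as drivers, lung interstitial macrophages express both and need roughly tenfold less than microglia, although other crosses require retitration. Replacement then hides their loss within a week.

It follows that you should select tissues from body-wide expression of both genes, titrate well below the brain's dose, and count on days 1, 3 and 7.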